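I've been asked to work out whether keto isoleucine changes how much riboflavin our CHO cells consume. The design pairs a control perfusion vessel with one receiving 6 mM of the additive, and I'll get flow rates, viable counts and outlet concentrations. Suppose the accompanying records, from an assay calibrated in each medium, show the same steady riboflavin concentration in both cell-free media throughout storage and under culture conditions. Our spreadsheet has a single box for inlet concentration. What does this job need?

Keto isoleucine can lower riboflavin in CHO medium before it ever reaches cells, even in the fridge. When that happens, entering the control's inlet value for both vessels credits the treated cells with consuming vitamin they never received.

With these records, though, the concentrations agree for the whole period of use, and calibration in each medium makes that agreement trustworthy. One inlet number describes both vessels, and there is no cell-free decline to subtract. I'll keep the spreadsheet, multiply the inlet-to-outlet difference by perfusion rate, divide by viable cell density and compare the results directly.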